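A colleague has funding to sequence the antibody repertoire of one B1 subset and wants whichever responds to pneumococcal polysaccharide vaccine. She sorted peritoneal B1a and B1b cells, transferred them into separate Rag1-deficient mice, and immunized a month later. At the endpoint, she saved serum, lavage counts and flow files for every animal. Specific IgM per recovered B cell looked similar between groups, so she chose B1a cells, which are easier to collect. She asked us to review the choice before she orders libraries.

The order should wait until she knows which cells each mouse ended up carrying. Over several weeks, B1a recipients can acquire many B1b cells through CD5 loss or contaminant outgrowth, while B1b recipients stay mostly B1b. Both groups could then owe their antibody to CD5-negative cells. Dividing by total B cells conceals this, so she might sequence the wrong subset.

We recommend these steps.

1. Match each serum to the counted lavage from the same animal.
2. Gate B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. Only then divide them by CD5, placing the boundary with a staining control and intact wild-type cells.
3. Multiply live lavage cells by each subset's fraction of live cells. Plot both counts by transfer group before considering antibody.
4. Measure total IgM alongside specific IgM to confirm functional reconstitution.
5. Plot specific IgM against each count, marking the groups. Calculate Spearman correlations and look within groups, because a group difference can create a pooled trend.
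6. With enough mice and counts that are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Otherwise, simply describe the plots.

Steps 3 and 5 matter most. If the sorted phenotypes held, her comparison stands. If B1a recipients became mixed and titers follow B1b counts in both groups, CD5-negative cells are the better sequencing candidate. If total B1 number predicts titers equally well, overall engraftment may be the explanation.

Responders can move to the spleen and lose CD5 on activation, so a follow-up should include splenic antibody-secreting cell counts and unimmunized recipients. Distinguishing conversion from outgrowth would require congenic or allotype-marked donors.

Evidence for this drift is thin and differs between laboratories, so she should let her own flow files settle whether it happened.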